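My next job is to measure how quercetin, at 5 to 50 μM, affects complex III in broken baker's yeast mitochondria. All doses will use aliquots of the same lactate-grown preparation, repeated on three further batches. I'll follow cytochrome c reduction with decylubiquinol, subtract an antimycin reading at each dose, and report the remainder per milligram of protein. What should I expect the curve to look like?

Yeast respiration varies notoriously with growth conditions, but each dose series shares one preparation, so that won't shape the curve.

The awkward part is that my test substance can trade electrons, and I'm defining an electron-transfer enzyme by what disappears when I block it. Any extra reaction feeding on the same substrates may do better once the enzyme stops competing. The correction then becomes too large, and the enzyme looks slower than it is.

In brain mitochondria, resveratrol can lower calculated complex III activity by lifting the antimycin rate while the total stays put, probably by nonspecific electron transfer. Quercetin is also a redox-active polyphenol, so I suspect that my curve may slope downward whether or not it inhibits. For this compound in yeast, I can't predict the size or the threshold.

To find out, I'll draw three curves on one absolute scale: total, antimycin-insensitive and their difference. Inhibition should pull the total down over a level background, whereas interference should lift the background under a level total. If both move, both may contribute. Any rise in background will send me to mixtures without mitochondria and to the oxygen electrode before I attribute the decline to complex III.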